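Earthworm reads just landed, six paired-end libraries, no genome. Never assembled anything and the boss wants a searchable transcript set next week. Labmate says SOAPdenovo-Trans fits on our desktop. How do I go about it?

SOAPdenovo-Trans will do, and a week is enough, but light trimming can cost it many genes, probably through leftover errors or adapters. Correct the reads with Rcorrector, then run Trimmomatic with adapter clipping and `SLIDINGWINDOW:4:15 MINLEN:30`, even if a quarter disappear. Assemble all six libraries together.

Copy the manual's example config, setting max_rd_len to your read length. Give each library a [LIB] block with avg_ins (ask the facility), reverse_seq=0, asm_flags=3 and its trimmed q1 and q2 file paths. Run `SOAPdenovo-Trans-31mer all -s config -K 21 -p 8 -o worm`, trying a million pairs first to catch mistakes. If the full run exhausts memory, normalise to 50-fold coverage with BBNorm.

Your transcripts are in worm.scafSeq. Keep those over 200 bases and run BUSCO in transcriptome mode against Metazoa. The best k-mer size varies, so compare `-K 31` if time allows. Above 80% complete is respectable, and if it is much lower, try rnaSPAdes or Trinity (with lightly trimmed reads) on a public Galaxy server.

Finally, run `makeblastdb -dbtype nucl -parse_seqids -in` on your filtered file and search with tblastn. SequenceServer gives your boss a browser interface.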